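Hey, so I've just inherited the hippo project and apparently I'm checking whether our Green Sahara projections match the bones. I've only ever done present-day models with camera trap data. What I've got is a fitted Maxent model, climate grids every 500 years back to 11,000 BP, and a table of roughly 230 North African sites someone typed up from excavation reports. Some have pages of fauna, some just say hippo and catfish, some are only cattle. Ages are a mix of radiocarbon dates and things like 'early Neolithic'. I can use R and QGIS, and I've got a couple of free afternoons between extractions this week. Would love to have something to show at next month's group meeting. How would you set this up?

I'd test whether hippo sites score higher than other excavated sites of similar age. Treat those others as background, since a cattle-only list doesn't establish absence.

Spend the first afternoon checking coordinates in QGIS and assigning age ranges. Calibrate raw radiocarbon dates with rcarbon and IntCal20, give cultural labels broad regional ranges, and flag ivory-only finds, which may be traded.

On the second, project the model with matching variables and units, extract suitability with terra, and average across each site's age range. Calculate each hippo site's percentile among its contemporaries (0.5 is chance), then repeat with only radiocarbon-dated sites.

For the meeting, show those percentiles and maps with sites at 9,000, 7,000 and 4,000 BP. Overlay ancient lakes and rivers, because water fed by distant rain may explain your misses.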